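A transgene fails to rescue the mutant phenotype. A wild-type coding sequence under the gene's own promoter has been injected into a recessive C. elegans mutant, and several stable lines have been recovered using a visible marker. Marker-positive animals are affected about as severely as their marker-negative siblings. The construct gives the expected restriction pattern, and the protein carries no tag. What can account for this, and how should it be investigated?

Most often the transgene is not making enough functional protein in the right cells. The main possibilities, roughly in order, are:

1. Regulatory sequence is missing, or the isoform is wrong. Introns and downstream regions often carry enhancers, and intronless cDNAs express poorly. Synthetic introns boost expression but do not replace those enhancers. Use a genomic fragment with generous flanks, or a fosmid.
2. The construct has a point mutation or frameshift, which a digest would miss. Sequence and repair it.
3. The gene is needed in the germline, where repetitive arrays are silenced. This becomes the leading explanation for sterile or maternal-effect phenotypes, and calls for a single-copy insertion.
4. The dose is wrong. Toxic constructs select for arrays that express little, so try 1 to 5 ng/µl if lines were hard to obtain, or about 50 ng/µl if the original dose was low.
5. The phenotype comes from another mutation. Outcross, and test complementation with an independent allele.

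Start by sequencing the whole plasmid and confirming by PCR that the lines carry it, since the marker does not guarantee that. Then inject the genomic clone, as rescue would confirm the gene and implicate the original construct. Adding SL2::GFP after the stop codon reveals expression while leaving the protein untagged. If a cDNA misses the relevant tissue, try co-injecting it as a linear cassette with PCR fragments covering all native introns, each at 2 to 6 ng/µl, so they can join the same array. This may not work for every gene, so recheck that tissue. If nothing rescues, correcting the endogenous mutation by CRISPR is the decisive test of causation.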